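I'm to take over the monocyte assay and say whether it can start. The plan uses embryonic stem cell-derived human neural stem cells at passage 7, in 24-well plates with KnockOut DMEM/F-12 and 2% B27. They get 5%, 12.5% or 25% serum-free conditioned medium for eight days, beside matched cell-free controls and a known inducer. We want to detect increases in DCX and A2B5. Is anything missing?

The outcome depends on how responsive the recipient cells are, which makes me pause. Culture conditions can hide one response while others carry on. In this assay, for reasons nobody knows, differentiation markers can stay flat as proliferation falls, and an active sample then looks unable to affect fate.

That trouble is associated with Neurobasal/B27, and loss of the glial response with long passaging. Do I have either? My base is KnockOut DMEM/F-12, and passage 7 is under the limit of 10. These are the very conditions I would switch to, and the inducer already shows whether our cells can respond.

I have nothing to add. I'll plate the passage 7 cells in the listed medium, run the three doses with their controls, and stain on day eight.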